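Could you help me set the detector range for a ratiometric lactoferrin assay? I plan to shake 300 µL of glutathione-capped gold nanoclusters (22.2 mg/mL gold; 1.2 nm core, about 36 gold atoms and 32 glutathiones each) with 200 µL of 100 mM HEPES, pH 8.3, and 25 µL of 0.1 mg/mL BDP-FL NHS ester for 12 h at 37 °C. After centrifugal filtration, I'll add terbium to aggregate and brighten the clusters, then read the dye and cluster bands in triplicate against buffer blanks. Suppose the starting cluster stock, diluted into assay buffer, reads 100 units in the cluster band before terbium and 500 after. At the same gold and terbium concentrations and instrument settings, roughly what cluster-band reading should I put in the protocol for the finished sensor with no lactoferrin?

I first want to know how heavily the clusters will be labelled, since the dye could transfer energy to them or obstruct the glutathione groups that bind terbium. The 300 µL of stock contains 6.7 mg of gold, or 34 µmol, which makes about 0.94 µmol of clusters carrying 30 µmol of glutathione. The dye amounts to 2.5 µg, or about 6.4 nmol at a molecular weight near 390.

Even with perfect coupling, that is one dye per 150 clusters, or one per 4,700 glutathiones. More than 99% of the clusters remain unlabelled, so I can't see terbium binding being appreciably hindered. Energy transfer could dim the dye, especially within aggregates, but so few donors should add only modestly to the excitation of so many clusters. A large change in the cluster band would require much heavier labelling.

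Next I wonder about spectral overlap, because BDP-FL is much brighter per molecule than a cluster. Its emission is narrow, though, peaking near 510 nm, and little remains in the orange-red region where these clusters emit. I would expect a small addition to the baseline, provided the cluster window is kept at about 600 nm or beyond.

Finally, could the overnight incubation change the clusters themselves? Glutathione-protected gold is generally robust at pH 8.3 and 37 °C, and no etchant or strong reductant is added. Filtration may lose some material, but comparing at the same gold concentration takes care of that.

I would put about 500 units in the protocol for the finished sensor without lactoferrin, retaining the roughly fivefold brightening. Lactoferrin should lower that reading, so a range extending to about 700–750 units gives reasonable headroom, provided the dye band is also on scale.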